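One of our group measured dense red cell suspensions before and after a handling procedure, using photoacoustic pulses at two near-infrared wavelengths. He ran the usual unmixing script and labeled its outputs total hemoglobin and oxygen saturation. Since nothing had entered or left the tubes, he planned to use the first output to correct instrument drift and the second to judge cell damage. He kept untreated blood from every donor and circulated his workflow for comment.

Use the hemoglobin output, relative to each donor's untreated blood, as the measure of damage. It cannot serve as a drift control, because conserving hemoglobin does not hold the near-infrared signal constant. As cells in a dense suspension rupture, apparent hemoglobin declines almost proportionally and behaves like the hematocrit of the survivors. His correction would erase that change. Saturation is a poor substitute, since it depends on an amplitude ratio and generally rises only a few points, about as much as it scatters.

The revised workflow begins with a centrifuge measurement of the untreated hematocrit, H0. He should lyse some of that blood completely, clarify it, and recombine it with untreated blood in known proportions up to 30%. Standards and samples are then measured on either side of 800 nm, for example at 700 and 905 nm, without moving the holder or transducer. Instrument variation is handled by normalizing peak-to-peak amplitudes to incident fluence and gain.

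For each wavelength, he writes Pi = εHb(λi)·a + εHbO2(λi)·b, where ε denotes the extinction coefficient, and solves for a and b. Their sum is T, and b/T is saturation. Taking T0 from the untreated blood gives H0·T/T0 for intact hematocrit and 1 − T/T0 for the fraction lysed. The latter can overshoot by around ten points at higher lysis, so he should fit it against the known proportions and correct his samples accordingly.

Several checks complete the job. A separate hemoglobin assay excludes real losses with the debris. Packed cell volumes should match the estimates to about a tenth when damage is mild. Saturation needs independent verification because it can read well below spectrophotometry. Repeated readings establish the detection limit, with slight lysis likely to be missed.

Experience with this approach is limited and does not extend to living subjects. Dilute samples, visible light or other changed conditions call for recalibration.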